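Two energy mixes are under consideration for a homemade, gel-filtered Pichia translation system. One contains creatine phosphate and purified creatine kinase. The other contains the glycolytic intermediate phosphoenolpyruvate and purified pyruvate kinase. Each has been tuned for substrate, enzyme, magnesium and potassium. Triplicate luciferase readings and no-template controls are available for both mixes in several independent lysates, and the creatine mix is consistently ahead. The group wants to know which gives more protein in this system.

Begin with where the signal comes from. Translation consumes ATP and GTP, so the amount of luciferase depends partly on how well the mix regenerates them.

A source such as fructose-1,6-bisphosphate does this through a series of the lysate's glycolytic reactions. Gel filtration probably removes small molecules needed by that series. A poor result with such a source would therefore call for a new comparison in unfiltered lysate.

Here, however, each substrate comes with its own purified kinase, and regeneration takes one step:

creatine phosphate + ADP → creatine + ATP

phosphoenolpyruvate + ADP → pyruvate + ATP

The necessary ions are supplied, and ADP arises as ATP is spent. Although phosphoenolpyruvate is a glycolytic intermediate, neither mix relies on the lysate's glycolysis. The ordinary paired comparison therefore applies.

1. Write each reading as background plus synthesis. Average the triplicates and subtract the matching no-template control. Call the corrected signals C for creatine phosphate and P for phosphoenolpyruvate.

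2. Treat each corrected signal as approximately the batch's activity multiplied by the mix's effectiveness. Dividing within a batch cancels the shared activity, so calculate d = ln(C/P) for each lysate.

3. Find the mean, m, and standard deviation, s, of those values across the n lysates. Count lysates because wells from the same preparation are not independent tests of the recipe.

4. Calculate m ± t × s/√n, where t is the two-sided 95% critical value with n − 1 degrees of freedom. Exponentiate the mean and both limits to obtain the yield ratio and its confidence interval.

5. If the interval lies above one, adopt the creatine mix. If it includes one, the difference is unresolved, and cost or further batches can decide.

The existing readings answer the group's question, and the lysate preparation can stay as it is.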